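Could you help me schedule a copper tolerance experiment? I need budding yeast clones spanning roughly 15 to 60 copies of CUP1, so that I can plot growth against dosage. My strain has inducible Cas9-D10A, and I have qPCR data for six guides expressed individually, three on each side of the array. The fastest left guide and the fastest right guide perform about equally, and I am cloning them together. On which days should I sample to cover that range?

Settle the guide pair before the calendar, because you cannot forecast its speed by adding solo rates. Two strong nicks can deliver less than their sum, or stall, leaving your upper dosages empty.

Keep your fastest guide. Across the array, try a partner with about a third to half its rate, and also a weak one, since a nearly idle guide can multiply a strong guide's effect. No best ratio is established, so include your current pair too.

In the final strain, induce each pair, each single guide and a no-guide control in triplicate for about three days. Count generations by summing log2(final density / initial density) over passages, then divide the change in qPCR copy number by that total. Take the pair that gains most per generation.

Now estimate each sampling point as (target copies − starting copies) / measured rate, in generations, and convert to days using growth under induction. Check by qPCR along the way, and measure each clone's copy number and tandem structure before plotting tolerance.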